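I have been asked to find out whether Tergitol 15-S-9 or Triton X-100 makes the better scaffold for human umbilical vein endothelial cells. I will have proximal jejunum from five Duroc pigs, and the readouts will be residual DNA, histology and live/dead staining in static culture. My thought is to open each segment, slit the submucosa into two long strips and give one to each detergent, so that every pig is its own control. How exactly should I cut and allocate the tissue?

This submucosa has a smooth region and a wrinkled region lying side by side, and after decellularization these cells can survive much better on the smooth one. The gap can be about 40 percentage points at a week. That is a rough figure from limited data, but it exceeds the difference between detergents.

So my two long strips won't do. If one is mostly smooth, its detergent gets credit for the tissue, and the worse detergent could win. Cutting and allocating five pigs the same way would repeat the error five times. My quality checks wouldn't warn me, since both regions can pass the DNA limit and look alike in sections. Nobody knows why survival differs, but I can design around it without knowing.

Here is what I need to do at the bench.

1. I will remove the serosa, lay out the sheet and photograph the boundary between smooth and wrinkled tissue.
2. I will cut lengthwise along that boundary, wherever it falls.
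3. I will divide each region into pieces, labeled by pig and region.
4. Within each pig and region, I will draw lots for the detergent. This is the step that matters most, and it gives me four groups where I had planned two.
5. I will seed all pieces alike and follow them to day 7, because the day-1 ranking can reverse.
6. For each pig, I will subtract Triton viability from Tergitol viability on smooth tissue, and do the same separately on wrinkled tissue. I will then summarize the five differences for each region.

If I inherit any earlier comparisons, I should check their photographs or leftover tissue and repeat those in which detergent coincided with side. For this job, I am labeling containers for four groups per pig and judging the detergents within each region.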